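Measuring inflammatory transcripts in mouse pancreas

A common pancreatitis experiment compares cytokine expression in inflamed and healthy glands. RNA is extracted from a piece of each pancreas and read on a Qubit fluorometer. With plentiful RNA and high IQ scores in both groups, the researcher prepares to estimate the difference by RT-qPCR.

A fold change calculated now could mistake unequal RNA damage for gene regulation. Pancreas is rich in RNase, and IQ can look acceptable even when RNA is too fragmented to amplify well. The evidence is limited and comes from neonatal pig islets, whose RNA is presumed degraded on culture days 0 and 1.

First obtain an electrophoretic RNA integrity number (RIN) for each extract. Require similar values across groups, ideally 7 or higher, and replace samples below 5. Trust IQ alone only after it has tracked RIN and reference-gene Ct in your tissue, including severely degraded samples.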